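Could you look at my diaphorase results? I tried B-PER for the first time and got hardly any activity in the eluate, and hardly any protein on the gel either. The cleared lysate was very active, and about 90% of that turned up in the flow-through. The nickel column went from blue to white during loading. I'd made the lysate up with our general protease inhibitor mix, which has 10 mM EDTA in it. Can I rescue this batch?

Yes, very probably, because your enzyme is still active in the flow-through. The EDTA stripped the nickel, which is why the column turned white. B-PER is unlikely to be at fault.

1. Keep the flow-through on ice and pool it with any active washes.
2. Remove the EDTA and its bound nickel by dialysing at 4 °C against 50 mM sodium phosphate, 300 mM NaCl, pH 8. Use three changes of 50 to 100 volumes, one overnight. A desalting column is quicker for small volumes.
3. Use fresh resin, or recharge yours by washing with water, two column volumes of 100 mM nickel sulfate, plenty more water and then binding buffer.
4. Spin the sample, add 10 mM imidazole and test a little on fresh resin. If the activity binds, load the rest, wash with 20 mM imidazole and elute with 250 mM.
5. Keep every fraction until you've assayed it. If activity falls after dialysis, try adding 10 µM FMN or FAD, whichever your enzyme uses.

If it won't bind although the resin stays blue, check the tag by anti-His blot, since E. coli's own diaphorases also contribute to lysate activity. Ion exchange is the fallback if the tag is missing or buried. Next time, use an EDTA-free inhibitor mix.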